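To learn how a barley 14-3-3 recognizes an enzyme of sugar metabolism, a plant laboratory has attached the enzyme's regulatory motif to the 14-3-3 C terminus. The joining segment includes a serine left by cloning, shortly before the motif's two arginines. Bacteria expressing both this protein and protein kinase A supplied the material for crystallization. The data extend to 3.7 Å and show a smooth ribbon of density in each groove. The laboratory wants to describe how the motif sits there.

Start with what produces the density. The groove binds a phosphorylated segment, and the kinase can apparently modify a serine whose arginines follow it as well as one whose arginines precede it. Laid backwards, the cloning serine's segment mimics the intended motif. Both give a phosphate peak on a smooth ribbon, so fitting a known complex cannot distinguish them.

What differs is the tether. Each residue extends a chain by roughly 3.5 Å at most, so a site n positions past the conserved C-terminal tryptophan must satisfy d ≤ 3.5 × n Å, where d separates their alpha carbons. Measure d for all nearby subunits, including symmetry mates. Because this is only an upper bound, it can reject early sites but cannot reject later ones for being close.

Hence the path must be counted. Trace it in maps calculated without peptide, noting which end of each groove it enters. A continuous path too short for the motif implicates the linker. Refine feasible candidates identically in both directions and compare omit density, reporting a tie as ambiguous.

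How often reversal occurs is unknown. Replacing the cloning serine with glycine tests it and removes the competing site.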